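An interaction measured with a minimal set of parts can seem much weaker than it is in life, because the omitted parts were helping to hold things together. The protein Bcl-xL offers an example. Intact, it damps the opening of a calcium channel. Purified without the segment that lodges it in membranes, it can have no detectable effect, possibly because that segment places it correctly or touches the channel.

The omission can also be a separate protein. In engineered cells, the bile acid sensor FXR may show no recruitment of gene-activating helpers, even when strongly stimulated, unless extra RXR, its usual partner, is provided. The pairing possibly favours recruitment. Either assay understates what the full system does.

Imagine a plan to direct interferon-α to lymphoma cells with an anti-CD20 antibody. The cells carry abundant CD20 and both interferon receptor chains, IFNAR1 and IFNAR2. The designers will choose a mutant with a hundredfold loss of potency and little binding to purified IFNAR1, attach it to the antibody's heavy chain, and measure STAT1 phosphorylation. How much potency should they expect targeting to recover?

What has been left out this time is IFNAR2, the chain that binds interferon-α more tightly. Like the membrane segment or RXR, it could sustain an interaction that looks lost without it. The consequence is different, though: the designers risk expecting too much, since their mutant may already attach to cells unaided.

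No figure follows from the hundredfold loss. With IL-12, a mutant that keeps its cell binding is barely rescued, whereas one that loses it is rescued strongly, probably because the antibody substitutes for capture. Interferon may behave differently, so poor recovery is only a suspicion.

The designers should give priority to mutants that bind intact cells poorly yet signal at high doses. That means adding variants at the IFNAR2 face and measuring cell binding without anti-CD20, against wild type and receptor-negative cells. They should then measure recovery directly, dividing each control fusion's half-maximal concentration by that of its targeted counterpart.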